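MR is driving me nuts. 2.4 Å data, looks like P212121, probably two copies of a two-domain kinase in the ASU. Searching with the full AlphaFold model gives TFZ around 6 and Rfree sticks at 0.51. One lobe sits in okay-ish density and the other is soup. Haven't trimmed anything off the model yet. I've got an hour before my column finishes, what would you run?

I'd trim the model, split it into its two lobes and rerun Phaser. One decent lobe and one in soup most likely means the hinge angle differs from the prediction, and the untrimmed loops will be adding noise and packing clashes.

Run phenix.process_predicted_model to remove residues below pLDDT 70 and convert pLDDT to B factors. If it doesn't separate the lobes, cut at the hinge yourself, and take out the activation loop too. Search for two C-lobes, then two N-lobes, with an estimated RMSD of about 1 Å. Let Phaser try all eight primitive orthorhombic possibilities, since a wrong screw axis is my second suspect.

While that runs, use Xtriage to check for translational NCS, twinning and the likely copy number. An off-origin Patterson peak above about 20% of the origin suggests tNCS, which can mimic screw absences, so in that case run with Phaser's correction both on and off. If two copies leave less than about 35% solvent, search for one.

You want TFZ above 8, LLG rising clearly with each lobe, and hinge ends close enough to join, allowing for symmetry. Follow with rigid-body refinement and 50 to 100 cycles of jelly-body in Refmac. Rfree heading into the low 0.40s means you can start autobuilding. If only the C-lobes place, fix them and search with N-lobes lacking the αC helix and glycine-rich loop, or fit those into the partial map with MOLREP.

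If nothing places, or the L-test suggests twinning, reprocess in P21 with each axis as unique and repeat. Before you go back to the column, put the cell through SIMBAD's lattice search, which takes minutes and catches common contaminants.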